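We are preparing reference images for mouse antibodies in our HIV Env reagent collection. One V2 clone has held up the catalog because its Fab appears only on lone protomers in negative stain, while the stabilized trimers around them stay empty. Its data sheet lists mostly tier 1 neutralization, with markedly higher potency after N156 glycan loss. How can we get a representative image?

That potency gain suggests your clone needs occluded-open Env, which is still assembled but exposes V2 surfaces normally blocked by neighboring protomers. It need not be breaking anything.

Make an N156Q version of your trimer, preserving N160 and the remaining stabilization. Loosening the apex this way can bring intact complexes into view. Because some N156 mutants lose PGT145 binding and form more non-native particles, check binding before choosing that column, and inspect trimer integrity by EM before adding Fab. Run the parent alongside, since the supporting evidence is slim and comes from macaque antibodies.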